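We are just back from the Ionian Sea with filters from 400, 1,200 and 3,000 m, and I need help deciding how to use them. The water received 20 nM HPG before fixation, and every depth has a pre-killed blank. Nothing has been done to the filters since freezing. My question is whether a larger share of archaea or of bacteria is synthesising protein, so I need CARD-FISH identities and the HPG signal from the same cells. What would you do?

Click first, with picolyl azide, and embed second. At those depths many active cells are barely visible. The customary agarose-first order would give you nearly twofold more background, while unmodified azide would overlook about half of them. Either could distort your comparison if one group is dimmer.

Treat sample and blank wedges with 5–10 µM Alexa Fluor 488 picolyl azide in 300 µl of fresh copper click solution for 30 dark minutes at room temperature. Wash three times and dry. Next, embed in 0.1% low-melting agarose, permeabilise and hybridise, using a tyramide of another colour.

Move the cells onto glass by drying each wedge face down on 3% gelatine and peeling, which removes about two-thirds of the background. Record at least 800 DAPI cells per replicate at a fixed exposure near two seconds, with fewer than 2% of blank cells passing threshold. Calculate the HPG-positive share of each probe's cells.

This full combination is unproven, so check cell and signal retention on spare pieces. Expect some undercounting at 3,000 m regardless.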